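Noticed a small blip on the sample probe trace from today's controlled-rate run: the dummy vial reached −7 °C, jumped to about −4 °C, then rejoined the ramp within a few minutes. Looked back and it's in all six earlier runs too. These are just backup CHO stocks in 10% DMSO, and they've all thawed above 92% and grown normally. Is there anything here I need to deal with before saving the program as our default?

No, go ahead and save it. That blip is the latent heat released when ice forms: the vial supercools to −7 °C, nucleates, and warms toward its freezing point, which is around −4 °C for medium with 10% DMSO. Rejoining the ramp within a few minutes shows that the freezer is removing the heat well.

With the same trace across seven runs, and thaws above 92% with normal growth, there's no reason to add a seeding step. Keep today's trace as a reference, along with the vial type, fill volume and load, and do a test thaw if you later move to much larger volumes or more sensitive cells.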